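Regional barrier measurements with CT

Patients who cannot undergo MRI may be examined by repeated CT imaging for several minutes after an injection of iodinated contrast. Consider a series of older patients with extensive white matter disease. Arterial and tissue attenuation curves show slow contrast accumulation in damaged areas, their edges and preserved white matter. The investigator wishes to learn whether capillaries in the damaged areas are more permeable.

Patlak analysis yields a slope, the product of permeability and vascular surface, and an intercept, plasma volume. A steeper slope may simply reflect more surface. Report both parameters by region, then estimate regional slope differences, with confidence intervals, from repeated-measures models that include and exclude plasma volume.

Differences that withstand adjustment suggest altered permeability. Those that fade remain compatible with it, because diseased tissue may have scarce, dilated vessels whose volume overstates their surface. Laboratories disagree on whether lesions and their edges contain more plasma or less, so verify the direction in each dataset.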